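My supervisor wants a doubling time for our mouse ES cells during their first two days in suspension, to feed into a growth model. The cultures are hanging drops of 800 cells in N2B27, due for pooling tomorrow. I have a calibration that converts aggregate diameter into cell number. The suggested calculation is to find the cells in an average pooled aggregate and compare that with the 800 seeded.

That baseline needs each drop to make one aggregate, as happens with serum and LIF or in round-bottomed wells. N2B27 drops generally make several uneven ones, so healthy growth could look like none.

Before pooling, I will image ten or so drops and get their mean count, k, since the sparse evidence supplies no value. The average aggregate began with at most 800/k cells. Converting every diameter, small ones included, gives mean final cells, N. Net doubling time is then 48 hours divided by log2(kN/800), provided pooling causes no fusion or selective loss.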